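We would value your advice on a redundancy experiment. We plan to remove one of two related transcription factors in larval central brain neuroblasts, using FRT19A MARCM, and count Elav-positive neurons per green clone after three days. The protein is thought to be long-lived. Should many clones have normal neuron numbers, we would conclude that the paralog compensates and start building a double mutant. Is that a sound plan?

First establish that the normal clones are mutant. Neuroblasts in this part of the larval brain frequently give green lineages without any recombination, mostly because an undamaged tub-GAL80 is no longer expressed. These cells retain a working copy of your gene, so their neuron counts say nothing about the paralog.

1. Build in a genotype test. An antibody would flag suspects, but a long-lived protein may also linger in true mutants. I would first try a ubiquitin-promoter RFP distal to FRT19A on the GAL80 arm. Accept green clones that have lost RFP.

2. Aim for less background by starting with just one GAL4 and putting two tub-GAL80 copies on that same arm, beyond the FRT.

3. Score neuroblast clones in around 20 lobes from shocked larvae and 20 from unshocked siblings, with equal age, food and rearing temperature. If the latter have many, examine shocked larvae lacking FLP too. Avoid straight subtraction, as FLP leakage makes real clones.

Start the double mutant if the RFP-negative clones still have normal neuron numbers.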